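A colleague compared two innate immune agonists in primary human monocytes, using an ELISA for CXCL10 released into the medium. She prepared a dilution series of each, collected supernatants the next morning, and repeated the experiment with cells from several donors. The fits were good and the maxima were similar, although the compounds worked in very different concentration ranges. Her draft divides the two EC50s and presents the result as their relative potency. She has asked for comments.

Collect full concentration series at early and late harvests, such as 8 and 24 hours, before quoting a general figure. CXCL10 collects in the medium just as a secreted reporter does, so early sampling favors the quicker agonist and late sampling favors the slower one, however good the fits.

Compare log EC50 ratios between harvests within donors, adding harvests if they differ. Check onset with an upstream phosphorylation marker, dosing each agonist at its EC80 from a stated harvest. Without these data, the draft should specify the incubation time and warn that other times could give a very different gap.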